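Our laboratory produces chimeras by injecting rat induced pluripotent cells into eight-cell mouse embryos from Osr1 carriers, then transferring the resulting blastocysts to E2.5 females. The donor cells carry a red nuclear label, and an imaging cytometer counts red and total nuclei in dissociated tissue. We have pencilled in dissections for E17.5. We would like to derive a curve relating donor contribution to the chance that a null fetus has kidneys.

Let c be 100 times the number of red tail nuclei divided by all tail nuclei. At any c, the expected number of live rescues is N(c) × K(c) × S(c,t). Here N counts the null chimeras that began development, K is their chance of making a kidney, and S is the chance that those with kidneys remain alive on day t.

Because rat cells enter mouse kidneys inefficiently, K stays near zero until c reaches about 30–40. In that range and above, S seems to vanish once E14.5 has passed. At E17.5, one factor or the other is therefore near zero everywhere along your curve. Changing the injection stage or counting instrument gives no reason to expect otherwise.

Move the dissection to E13.5, when both factors can be positive. Genotype the hosts, note viability and graph kidney count against c. Take the transition as the interval between the smallest c in a null with kidneys and the largest in one without. Give the rescued share of live null chimeras on either side. This also checks the provisional 30–40% figure on your instrument. For more mature tissue, grow explants on filters for five to seven days in DMEM with 10% serum.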